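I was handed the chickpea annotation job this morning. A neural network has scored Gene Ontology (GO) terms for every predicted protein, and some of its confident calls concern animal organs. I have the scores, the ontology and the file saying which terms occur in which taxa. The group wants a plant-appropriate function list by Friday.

The usual filter drops forbidden terms with everything underneath, but I would lose real functions that way. Curators have given plant genes terms that lie below, or regulate, supposedly non-plant processes.

I'll work upward, taking experimental terms from all green plants, plant-only terms and their ancestors. Each clash with a constraint gets its own look: sound plant biology stays, while apparent predictions coded as manual go. After refreshing the ancestors, I'll lift every outside call to its closest allowed ancestor on each path, marking it tentative and keeping the original.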